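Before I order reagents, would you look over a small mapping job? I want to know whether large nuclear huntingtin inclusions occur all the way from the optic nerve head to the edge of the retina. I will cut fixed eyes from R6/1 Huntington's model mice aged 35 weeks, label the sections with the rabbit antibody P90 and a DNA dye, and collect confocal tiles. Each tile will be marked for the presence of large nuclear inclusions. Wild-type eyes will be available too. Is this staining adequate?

Yes, stain with P90 as you propose.

The choice of antibody becomes a problem when someone interprets the inside of an inclusion. In formaldehyde-fixed HEK293T cells overexpressing mutant huntingtin exon 1, P90 draws rings around inclusions that the mouse antibody PHP9 fills. A dark center there needs a co-stain before it can be interpreted.

You are detecting large nuclear inclusions in 35-week-old R6/1 retina. In that tissue, P90's signal on those inclusions overlaps with the signals of PHP9 and two related clones, PHP7 and PHP8, so P90 is sufficient. Your map also makes no claim about interiors.

Choose sections that pass through the optic nerve head, and process the wild-type sections alongside them. Use the wild-type signal to set your background threshold, and keep the acquisition settings constant. Take a short stack at each tile so that you can place each inclusion within a DNA-stained nucleus. Apply one size cutoff throughout, then plot the positive tiles against distance from the nerve head for each mouse. P90 is the only primary antibody you need to order.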